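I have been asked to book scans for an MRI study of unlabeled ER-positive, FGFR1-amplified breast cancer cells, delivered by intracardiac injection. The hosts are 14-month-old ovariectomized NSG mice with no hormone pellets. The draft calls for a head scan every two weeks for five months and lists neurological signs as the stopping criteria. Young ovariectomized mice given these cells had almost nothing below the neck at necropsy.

My first thought was to book head slots only, but those clean necropsies came from young animals. In mice over a year old, a line like this can grow throughout the body without added estradiol. Removing the ovaries does not prevent it. I should assume that nearly every mouse could develop disease outside my field of view and become ill before its brain lesions are measurable.

I will therefore add chest, abdomen and hindlimb scans, starting at baseline, and track body burden separately from brain volume of tumor. I will agree limits for weight loss, body condition, breathing and lameness with the veterinarian. At necropsy I want the organs examined and spaced brain sections counted blind.

I also need spare animals, since age alone may take about a third, and systemic endpoints may take more.

The evidence covers very few lines, so I will follow a small aged group with full coverage first. That will tell me whether five months is achievable before I commit the scanner time.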